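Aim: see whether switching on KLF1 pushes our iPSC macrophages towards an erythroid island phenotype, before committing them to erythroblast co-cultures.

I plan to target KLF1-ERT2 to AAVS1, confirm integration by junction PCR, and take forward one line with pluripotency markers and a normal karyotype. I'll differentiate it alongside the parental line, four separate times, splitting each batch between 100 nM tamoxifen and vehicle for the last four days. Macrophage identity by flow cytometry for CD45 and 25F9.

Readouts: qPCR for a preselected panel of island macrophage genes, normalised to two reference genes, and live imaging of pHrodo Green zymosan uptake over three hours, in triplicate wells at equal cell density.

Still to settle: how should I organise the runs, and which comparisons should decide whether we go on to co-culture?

The signal starts with one engineered clone, which could carry changes invisible to karyotyping. However, its tamoxifen and vehicle wells share those changes, so baseline quirks largely cancel, while the parental pair reveals effects of the drug alone. A false positive would require a quirk that makes tamoxifen specifically induce the preselected island genes. That is unlikely enough that a second clone can wait.

Next, the fusion protein must be expressed and reach the nucleus. AAVS1 expression can weaken during differentiation, and tamoxifen is a much weaker ERT2 ligand than its 4-hydroxy metabolite. Either could shrink a response, but neither would create one. A flat result would therefore call for checking expression and nuclear entry, using 4-hydroxytamoxifen, before rejecting KLF1.

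Finally, zymosan must settle, be engulfed and be acidified before it fluoresces strongly. Particles left outside stay dim, while brightness inside reflects both uptake and phagosomal pH. Acidification takes minutes to tens of minutes, so modest differences should matter little to the fraction of positive cells over three hours, although they could affect intensity.

The design is suitable for the decision. Differentiate both lines side by side in each of the four runs, split each for treatment, and keep all four conditions together on the same imaging and qPCR plates. Average the triplicates to give one value per condition per run. The deciding comparison is the tamoxifen-minus-vehicle change in the engineered line minus the same change in the parental line, calculated within each run for ΔCt and a prespecified uptake measure, such as area under the positive-cell curve. Comparing the two vehicle groups flags leakiness or clonal differences. Proceed if the panel shifts consistently towards the island profile with CD45 and 25F9 retained. Increased uptake strengthens the case, and co-culture will then test erythroblast support itself.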